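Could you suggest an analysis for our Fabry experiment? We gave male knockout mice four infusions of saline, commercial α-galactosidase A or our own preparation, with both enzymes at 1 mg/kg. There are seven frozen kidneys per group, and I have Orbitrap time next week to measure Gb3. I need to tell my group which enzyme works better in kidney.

Compare the enzymes on non-hydroxylated Gb3. Mouse kidney also stores Gb3 with one or two extra ceramide hydroxyls, which treatment barely lowers. Expect this to hold the total near half the saline level, making unequal enzymes look alike.

Acquire all three classes, quantify against your internal standard, normalize to protein, and sum each class per mouse. Report the between-enzyme ratio of geometric means for the non-hydroxylated sum, with its confidence interval. Give each class and the total separately as 100 × treated/saline. Evidence is limited, so check that your hydroxylated classes stay near 100%.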